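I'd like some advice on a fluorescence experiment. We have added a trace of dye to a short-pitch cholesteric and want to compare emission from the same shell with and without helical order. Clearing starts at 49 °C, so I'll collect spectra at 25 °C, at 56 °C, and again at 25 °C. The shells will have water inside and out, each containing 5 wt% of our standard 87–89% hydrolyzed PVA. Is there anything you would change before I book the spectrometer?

Standard 87–89% PVA makes good shells, but they can survive heating and then burst seconds after cooling back from isotropic, costing you the final spectrum. Use 5 wt% of a 99+% grade (85–124 kg/mol) in both aqueous phases, dissolved at 90–95 °C. It also holds anchoring tangential until clearing. Expect survivors to return with a disordered fan texture, so your two cool spectra may differ. Support for this choice is qualitative and comes from one mixture family, so first film a small dyed sample through the cycle, counting shells before and after.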